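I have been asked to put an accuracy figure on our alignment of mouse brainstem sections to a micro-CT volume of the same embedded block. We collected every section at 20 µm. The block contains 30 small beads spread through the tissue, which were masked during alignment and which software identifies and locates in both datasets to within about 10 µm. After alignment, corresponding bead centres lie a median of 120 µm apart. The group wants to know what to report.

Does that distance really belong to the alignment? Target registration error includes any error in locating the targets. This matters when an expert picks anatomical landmarks by eye, because she can consistently choose the wrong spot or section and contribute more error than the algorithm does. In that case I would give both her and the algorithm a simulated stack with known transforms and score them separately.

Here, though, nobody is judging anatomy. The beads are independent fiducials, located to about 10 µm, which is far too little to explain a 120 µm mismatch. They were also masked, so the alignment had no chance to fit them. The ordinary measurement answers the question, and a simulated calibration is unnecessary.

For each bead I will map its section position p through the estimated transform T and calculate |T(p) − q| in micrometres, where q is its CT position. I will report the median, spread and maximum as target registration error, state the localisation precision, and look over the overlays at the worst beads.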